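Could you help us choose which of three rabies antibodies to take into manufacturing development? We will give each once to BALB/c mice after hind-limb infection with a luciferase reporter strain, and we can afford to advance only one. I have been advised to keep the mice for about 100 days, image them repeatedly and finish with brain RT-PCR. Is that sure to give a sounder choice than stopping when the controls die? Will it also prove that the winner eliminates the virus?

Yes, long follow-up gives a sounder choice, because it catches delayed deaths that an early count scores as cures. With some lyssaviruses, treated mice can look well and scan clear in the brain, then have a surge of virus there two to three weeks after dosing. In at least one rabies model, occasional deaths come five to ten weeks after infection. Survival does not prove elimination, however. Reports of relapse also vary among labs, so check each candidate as follows.

1. Set up untreated controls and both an early-dosed and a later-dosed group per antibody.
2. Record weight and clinical signs in every mouse to about day 100. This matters more than anything else here.
3. Beginning three or five days after infection, scan the inoculation site, spine and brain three times a week for two weeks. Then scan weekly until all sites are negative on at least two successive occasions, and keep observing afterwards.
4. Compare each group's survival at the last control death with its final survival. Where no mice decline, report durable protection for that regimen and duration.
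5. Quantify brain viral RNA in any mouse that declines late. A load in the range of sick controls marks delayed disease.
6. At the end, euthanize survivors and run quantitative RT-PCR on their brains before claiming clearance, since imaging misses small burdens. RNA can linger for months in healthy mice, and finding it does not show that they harbor infectious virus or would have relapsed.
7. Expect the earlier dose to do better. If it does worse, repeat with larger groups before believing it.
8. If you want to credit neutralization alone, add treated mice lacking adaptive immunity and an equally neutralizing Fc-disabled antibody. One antibody, at least, needs adaptive immunity for lasting control.

Compare the candidates at matched dosing times, and advance the one with the best survival at day 100.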